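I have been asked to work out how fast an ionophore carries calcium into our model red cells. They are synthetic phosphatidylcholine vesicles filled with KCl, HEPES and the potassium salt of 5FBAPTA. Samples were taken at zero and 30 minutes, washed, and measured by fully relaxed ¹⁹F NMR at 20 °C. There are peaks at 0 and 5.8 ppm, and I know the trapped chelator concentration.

Integrating the two peaks is the natural first move, and here it is right. In real red cells it would miss roughly a third of the chelated calcium, apparently because some calcium complex binds protein and becomes invisible at 20 °C. That calls for washing, lysing and recording at 37 °C. These vesicles contain no protein, however, so my spectra will do. I will divide the 5.8 ppm area by the sum of both areas, multiply by the chelator concentration, subtract the starting value, and divide by 30 minutes.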